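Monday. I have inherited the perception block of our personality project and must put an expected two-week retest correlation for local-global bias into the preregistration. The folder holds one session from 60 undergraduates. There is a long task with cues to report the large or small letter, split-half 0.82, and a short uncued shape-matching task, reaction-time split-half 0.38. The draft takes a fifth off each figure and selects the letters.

Taking a fifth off both assumes that the two biases last equally well, and I doubt they do. Retest is roughly stability × √(R₁ × R₂), where each session's R is 2h/(1+h) for split-half h. The letters have R near 0.9, but cued bias has a stability of only about 0.3-0.5. Both halves probably share the day's state, so more trials would not rescue it. I will forecast 0.3-0.4.

Matching corrects to 0.55. I am tempted to call that its maximum, but with 60 people and a handful of trials per median, the real value could be much higher. Uncued matching appears far more stable, even as a time difference. I will write 0.6-0.7, note that the evidence is slim, and make it the provisional primary score.

To check, I need a second session. I will bootstrap participants for split-half and retest correlations and solve for stability. If matching retests at or above its split-half, I will lengthen it. The letters cannot be a fallback, since the two biases seem barely related.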